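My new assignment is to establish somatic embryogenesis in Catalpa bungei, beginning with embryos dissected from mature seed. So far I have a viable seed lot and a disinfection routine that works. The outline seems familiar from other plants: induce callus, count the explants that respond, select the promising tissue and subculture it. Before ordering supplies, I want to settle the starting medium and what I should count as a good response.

Habit would have me use 2,4-D with minimal cytokinin and wait for friable yellow growth. In this material, that is apt to leave me with brown callus that cannot survive transfer. Cytokinin should lead, so my starting point is 1.5–2.0 mg/L benzyladenine plus 0.2 mg/L naphthaleneacetic acid in MS, favouring the lower dose to limit browning. Success at this stage means compact green callus on roughly half the explants or more. Some should become embryogenic once I have taken it through cytokinin-rich DKW and back onto MS salts. How widely this holds across genotypes is unknown, so I will follow a small batch through first.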